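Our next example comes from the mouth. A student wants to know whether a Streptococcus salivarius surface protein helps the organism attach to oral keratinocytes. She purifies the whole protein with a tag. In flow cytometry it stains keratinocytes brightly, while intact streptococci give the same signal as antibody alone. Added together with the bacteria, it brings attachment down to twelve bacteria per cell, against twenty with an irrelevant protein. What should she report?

She should report ordinary competition, with inhibition of 100 × (1 − 12/20), or 40%. A whole adhesin can mislead when it binds both bacteria and host cells, because it ties them together and can drive attachment upward. That calls for a shortened version that binds only the host. Her protein, however, leaves the streptococci unstained, so it cannot form that link and needs no trimming. It blocks sites that the bacteria use. Since related proteins might share those sites, deletion and complementation would strengthen the conclusion.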